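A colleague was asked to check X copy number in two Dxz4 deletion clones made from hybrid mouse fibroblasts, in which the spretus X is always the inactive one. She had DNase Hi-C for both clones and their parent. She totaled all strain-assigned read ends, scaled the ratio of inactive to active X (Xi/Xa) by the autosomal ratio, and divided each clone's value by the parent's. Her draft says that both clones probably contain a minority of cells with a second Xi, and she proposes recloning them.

Hi-C pairs arise when nearby pieces of crosslinked chromatin are ligated, so their numbers reflect contact recovery as well as DNA abundance. Pairs within one chromosome (cis) overcount the Xi, and refolding it can raise the excess enough to mimic a gain in roughly a fifth of cells. Neither of her corrections is sufficient. Autosomes do not share an X-specific bias, and the parent may have less of it than the clones.

Before recloning, she should recount using only pairs between different chromosomes (trans), excluding Xi–Xa pairs. These should be deduplicated, have mapping quality of at least 30 on both sides, and have each end genotyped independently. Within each library, she should divide the spretus/other-strain ratio on the X by the ratio of summed autosomal counts, leaving out clearly imbalanced autosomes.

If the X then sits within the normalized autosomal spread, her excess was probably a contact artifact. If it remains high, a gain is plausible. X-paint FISH would test that directly, which matters because the sensitivity of trans counts to slight mosaicism is unknown.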